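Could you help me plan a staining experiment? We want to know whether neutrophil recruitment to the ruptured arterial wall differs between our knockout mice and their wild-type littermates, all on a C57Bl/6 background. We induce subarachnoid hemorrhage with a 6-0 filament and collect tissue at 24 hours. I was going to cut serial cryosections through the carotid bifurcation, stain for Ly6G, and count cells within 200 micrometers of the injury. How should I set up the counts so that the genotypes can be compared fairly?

Secure the tear first, or you may be counting around unpunctured wall. In C57Bl/6 mice, the filament usually seems to exit the internal carotid near its sharp bend just inside the skull, before the bifurcation. Sites vary, so cut the artery flush with the carotid canal under direct vision and keep everything through the proximal middle and anterior cerebral branches. Section from the canal end, and center each count on a breach with intact vessel on either side. Evidence for this location is sparse, so check both genotypes beforehand in fresh cadavers with the filament left in.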